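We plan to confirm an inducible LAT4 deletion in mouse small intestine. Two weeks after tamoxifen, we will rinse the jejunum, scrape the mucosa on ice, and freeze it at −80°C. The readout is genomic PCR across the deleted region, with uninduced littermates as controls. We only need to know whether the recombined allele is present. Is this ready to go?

You will be storing a crude mixture, so ask what could change in it. Ingredients left together can keep interacting until the sample no longer represents its starting state. Peptide and RNA delivery particles, for instance, can become less toxic over weeks in the fridge, possibly as free peptide joins them.

In gut scrapings, LAT4 protein can become too degraded to blot, probably because ruptured cells meet digestive proteases. That is why people blotting it take the extra time to wash the tissue and release villi in cold EDTA.

For that to mislead you, though, your answer would have to depend on intact protein. You are amplifying DNA, and proteolysis can neither create nor erase a recombined allele. Most genomic extractions digest the protein deliberately. Go ahead and scrape, freeze, extract and run the PCR with your planned controls.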